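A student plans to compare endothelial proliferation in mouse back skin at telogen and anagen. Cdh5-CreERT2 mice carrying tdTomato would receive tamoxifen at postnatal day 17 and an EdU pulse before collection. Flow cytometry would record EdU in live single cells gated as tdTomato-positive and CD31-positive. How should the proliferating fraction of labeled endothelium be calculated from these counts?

Divide the EdU-positive cells in the gate by all cells in the gate. This follows from how a cell comes to be counted. The driver labels both endothelium and the perineurium around skin nerves, so a gate based only on tdTomato would yield a weighted average of their proliferation. Here a cell must also carry CD31, which perineurial cells lack. Their contribution to both numerator and denominator is therefore zero, leaving EdU-positive labeled endothelium over total labeled endothelium. Calculate that fraction for each mouse and compare the two stages.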